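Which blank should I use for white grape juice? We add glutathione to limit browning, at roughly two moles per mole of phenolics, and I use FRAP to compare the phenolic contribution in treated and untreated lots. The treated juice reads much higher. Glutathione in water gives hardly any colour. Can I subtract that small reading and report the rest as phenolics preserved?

Subtracting a glutathione blank is the natural first move, but it misses the interaction. At your ratio, a nearly silent thiol can double a phenol's FRAP signal, and some pairs approach fivefold. Your apparent preservation could be largely assay bias.

Add about 2.5 moles of mercury(II) acetate per mole of thiol before the reagent. That dose comes from pure compounds, so confirm that your juice stays clear, the blank is unchanged, and masked, freshly spiked juice matches masked, unspiked juice within about 10%. Mercury is highly toxic and needs hazardous-waste disposal. For total capacity, use CUPRAC.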